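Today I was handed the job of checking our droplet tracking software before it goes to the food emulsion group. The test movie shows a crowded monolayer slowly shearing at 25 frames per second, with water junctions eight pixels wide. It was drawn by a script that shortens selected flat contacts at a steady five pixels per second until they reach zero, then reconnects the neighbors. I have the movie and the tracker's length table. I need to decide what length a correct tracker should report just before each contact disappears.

Most people would multiply shrinkage speed by frame interval, and here I should too. That estimate can fail in real dense, confined emulsions, where a contact may collapse abruptly from about one junction width despite slow driving. This script holds the speed constant all the way to zero, so no such collapse occurs.

The final flat length is therefore at most 5/25 = 0.2 pixels. I will accept readings that are zero within the image resolution, and treat any near eight pixels as tracking errors.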